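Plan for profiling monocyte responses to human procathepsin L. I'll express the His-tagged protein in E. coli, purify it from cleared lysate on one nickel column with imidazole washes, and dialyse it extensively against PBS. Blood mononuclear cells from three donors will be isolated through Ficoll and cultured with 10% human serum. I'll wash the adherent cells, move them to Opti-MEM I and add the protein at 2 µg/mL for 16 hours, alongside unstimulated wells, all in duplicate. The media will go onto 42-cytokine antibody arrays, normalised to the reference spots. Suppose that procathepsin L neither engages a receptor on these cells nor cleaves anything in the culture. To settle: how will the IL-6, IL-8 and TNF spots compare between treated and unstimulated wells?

The monocytes encounter everything that travels with the protein. When the E. coli are lysed, procathepsin L is bathed in lipopolysaccharide, some of which sticks to the protein and resin through ordinary imidazole washes. During dialysis the imidazole leaves, but endotoxin stays behind in aggregates too large to cross the membrane.

As a rough estimate, a one-column preparation carries 1–100 ng of endotoxin per microgram of protein, giving 2–200 ng/mL in the well. Monocytes respond to tens of picograms per millilitre, so the preparation would have to be orders of magnitude cleaner to go unnoticed.

Washing and transfer to Opti-MEM remove most of the serum LPS-binding protein, which could blunt this response. However, the cells retain membrane CD14 and TLR4–MD-2, and nanogram doses should overcome the lost sensitivity. Within minutes of addition, signalling to NF-κB begins. TNF secretion peaks in roughly four to six hours, while IL-6 and IL-8 accumulate overnight. Even if the cells have become tolerant by 16 hours, the medium retains much of their earlier output.

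Meanwhile, the unstimulated cells have experienced isolation, adherence and serum withdrawal. These often induce substantial IL-8, enough to compress the difference on an array, but usually little IL-6 or TNF.

The treated wells should therefore show stronger IL-6, IL-8 and TNF spots in all three donors, even though procathepsin L itself does nothing. IL-6 should give the clearest contrast, TNF a smaller rise, and IL-8 a rise that saturation may partly hide. Attributing any response to the protein requires endotoxin removal, for example with Triton X-114, or mammalian expression, followed by measurement of residual endotoxin, aiming below roughly 0.01 EU/mL in culture. A mock purification from empty-vector bacteria and polymyxin B-treated wells would help expose the contaminant's contribution.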